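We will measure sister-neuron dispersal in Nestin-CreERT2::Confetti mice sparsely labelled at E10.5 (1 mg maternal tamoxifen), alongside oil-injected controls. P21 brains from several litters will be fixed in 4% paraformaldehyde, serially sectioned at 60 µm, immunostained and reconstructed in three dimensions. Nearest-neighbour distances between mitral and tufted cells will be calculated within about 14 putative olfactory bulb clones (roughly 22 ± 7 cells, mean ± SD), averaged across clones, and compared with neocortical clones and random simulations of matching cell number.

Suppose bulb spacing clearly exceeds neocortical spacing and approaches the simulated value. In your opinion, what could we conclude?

My first question is whether each putative clone comes from one progenitor. Oil controls test for recombination without tamoxifen, but cannot reveal two induced progenitors sharing a colour. How much merging would it take to mimic dispersal? If I combine two compact clones, almost every cell still has a true sister nearby, so nearest-neighbour distances stay short. To get nearly random spacing among 22 cells, I would need many independent events, each contributing only one or two cells of the same colour. That is unlikely with sparse induction, and the frequencies of unlabelled and multicoloured bulbs would expose it.

I also wonder about geometry. Mitral and tufted cells occupy curved layers, so simulated cells should be placed within those layers, and differences in clone size or available space could affect the raw comparison with cortex. However, simulations matched for cell number give each region its own reference, and a compact patch would still fall well below a bulb-wide random value. Shrinkage and modest errors in aligning 60 µm sections are too small to scatter such a patch across the bulb.

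I would conclude that mitral and tufted cells descended from progenitors labelled around E10.5 are widely dispersed by P21, much more than neocortical sisters, with little local clustering detectable by this measure. This fits extensive intermixing of clones as the bulb develops, and an occasional merged clone would not overturn it. It would not establish that migration itself is random, or tell me whether sisters connect to the same glomeruli.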